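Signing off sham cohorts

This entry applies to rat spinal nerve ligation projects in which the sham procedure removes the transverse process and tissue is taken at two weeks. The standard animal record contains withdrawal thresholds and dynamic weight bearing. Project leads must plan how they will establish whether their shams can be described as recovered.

A quick sign-off could label hyperalgesic rats pain-free, because both standard readings can normalize while the operated-side paw still overreacts to strong forces.

1. Test both hind paws preoperatively and at endpoint, alongside age-matched naive rats, because retesting alone changes scores.
2. Apply ascending filaments from 0.008 to 100 g, five times each, at least five seconds apart. Going well beyond threshold matters most, since the excess lies there.
3. Record 0 (nothing), 1 (slight contraction), 2 (withdrawal), 3 (retreat) or 4 (licking or biting), because yes-or-no records discard intensity.
4. Integrate max(mean score − 1.2, 0) between the force that scored 1.2 preoperatively and the strongest filament. Fixed limits keep formerly innocuous forces out.
5. Subtract preoperative area and zero any negatives. Retain signed values too, since zeroing inflates means.
6. Sign off only if the sham-naive confidence interval rules out a meaningful excess relative to naive retest variation, because nonsignificance alone proves little. Otherwise, write "surgical controls".

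Support for this effect is limited and inconsistent across labs, so verify it with our surgery.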